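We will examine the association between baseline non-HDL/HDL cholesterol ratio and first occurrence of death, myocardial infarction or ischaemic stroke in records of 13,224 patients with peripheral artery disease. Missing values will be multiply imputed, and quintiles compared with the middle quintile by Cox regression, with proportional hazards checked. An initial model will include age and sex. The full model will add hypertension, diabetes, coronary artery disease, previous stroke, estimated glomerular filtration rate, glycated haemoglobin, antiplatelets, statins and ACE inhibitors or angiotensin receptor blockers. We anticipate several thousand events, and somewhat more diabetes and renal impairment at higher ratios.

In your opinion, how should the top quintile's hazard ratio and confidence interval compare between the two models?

I start with what this hazard ratio responds to: any difference in event rate between the top and middle quintiles, whatever its cause. Diabetes and renal impairment raise that rate and are commoner at high ratios. Even if the lipids did nothing, I would expect a small excess after age and sex adjustment, which fuller adjustment would pull towards one. Statins or frailty at lower ratios could offset some of this, but the stated imbalances point towards attenuation.

Could overlap between diabetes and glycated haemoglobin, or hypertension and its drugs, destabilise things? It mainly inflates the uncertainty of those covariates' own coefficients. What matters for my estimate is how well they jointly predict quintile membership. If they explained roughly 10% of its variance, the standard error would rise only about 5%. Doubling it would take 75%, which is implausible with such modest imbalances.

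With roughly 800 events in each compared quintile, I get a standard error near 0.05 on the log scale, or a 95% interval of about 10% either way.

I expect a modestly lower hazard ratio in the full model, with a similar or slightly wider interval on the log scale. For illustration, 1.20 (1.09–1.32) might become 1.13 (1.02–1.25). A small initial excess could lose significance through that shift, without any instability.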